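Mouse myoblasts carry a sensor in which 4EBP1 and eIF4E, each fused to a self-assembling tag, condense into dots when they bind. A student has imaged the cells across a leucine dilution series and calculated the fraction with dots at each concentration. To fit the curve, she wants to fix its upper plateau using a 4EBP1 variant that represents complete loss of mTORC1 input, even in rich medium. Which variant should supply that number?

Use 4EBP1 with alanine replacing every serine and threonine. Dots require binding, which phosphorylation opposes. Write the dotted fraction as F(m, x), where m is phosphorylation at T37, T46, S65 and T70, and x is inferred mTORC1-dependent phosphorylation elsewhere. The plateau is F(0, 0). Mutating only those four sites gives the lower F(0, x), which still climbs upon inhibition. Removing all serines and threonines zeroes both terms.

This may not hold in every system, as findings differ. Verify at matched expression that your variant scores equally high after 12 hours in vehicle or 50 nM Torin1.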